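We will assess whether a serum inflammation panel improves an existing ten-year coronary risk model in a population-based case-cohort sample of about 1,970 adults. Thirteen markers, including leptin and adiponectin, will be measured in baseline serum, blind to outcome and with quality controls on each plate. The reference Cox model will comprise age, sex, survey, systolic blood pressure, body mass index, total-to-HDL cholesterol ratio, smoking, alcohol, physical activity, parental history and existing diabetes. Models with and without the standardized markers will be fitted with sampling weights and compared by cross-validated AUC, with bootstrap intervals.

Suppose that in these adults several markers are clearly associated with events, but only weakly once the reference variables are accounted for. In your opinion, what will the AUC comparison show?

Your reference model already captures much of what these markers measure. Leptin tracks adiposity and sex, adiponectin tracks HDL cholesterol and diabetes, and inflammatory markers vary with age, smoking and body mass index. Their crude associations can therefore be clear while they contribute little new information. The AUC rises only when the additions correct the ranking of cases against non-cases, and weak adjusted effects seldom do that in a model that already discriminates well.

One possibility is that thirteen weak effects add up to something useful. They would need to be largely independent and together amount to a fairly strong predictor. Inflammatory markers tend to be correlated, so I would expect their combined contribution to remain small.

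In the other direction, estimating thirteen extra coefficients adds noise, which could conceal a real gain. With the few hundred events I would expect in a sample like yours, that cost is probably a few thousandths of AUC. It could cancel a tiny improvement, but is unlikely to hide a substantial one, and cross-validation properly counts it against the panel.

I expect the two cross-validated AUCs to be very close, with a gain of roughly 0 to 0.01 and a bootstrap interval for the paired difference that may well include zero. A marginally negative estimate would also be unsurprising. You would conclude that the panel adds little to ten-year coronary discrimination beyond the established factors, even though several markers are associated with events.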